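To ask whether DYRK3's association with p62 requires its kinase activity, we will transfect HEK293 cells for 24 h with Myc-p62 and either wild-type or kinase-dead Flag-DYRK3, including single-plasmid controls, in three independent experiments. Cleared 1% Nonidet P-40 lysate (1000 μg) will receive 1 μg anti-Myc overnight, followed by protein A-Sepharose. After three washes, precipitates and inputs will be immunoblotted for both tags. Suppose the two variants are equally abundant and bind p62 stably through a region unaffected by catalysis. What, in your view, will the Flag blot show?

Your Flag signal will depend on how much Myc-p62 you capture and how much DYRK3 stays bound through the washes. With equal abundance and stable binding that is independent of catalysis, neither should differ between the variants.

One concern is that overexpression could drive an association that the endogenous proteins rarely make. That limits what you can claim about untransfected cells, but to spoil this comparison it would have to conceal a real difference in affinity by saturating binding. Under your assumption there is no such difference to conceal. An endogenous co-precipitation would be useful for a later physiological claim, but it does not affect this prediction.

I also considered solubility, since p62 forms poorly soluble bodies and inactive DYRK3 can accumulate in condensates. If much more of the mutant complex pelleted during clearing, its band would be weaker despite unchanged binding. That would require a substantial selective loss, which your cleared-lysate inputs and the Myc blot of the precipitates should expose. Both proteins should have an ample soluble pool after 24 hours of expression, so I would not expect it to dominate.

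Finally, antibody heavy chain or DYRK3 sticking to the beads could give a misleading band. Heavy chain runs near 50 kDa, resolvably below DYRK3, and your single-plasmid controls test for both kinds of background.

I expect a Flag-DYRK3 band at roughly 65–75 kDa in both co-transfected precipitates, with similar intensity for wild-type and kinase-dead protein relative to recovered Myc-p62. The single-plasmid precipitates should show little or nothing at that position, and Flag inputs should be comparable wherever DYRK3 was transfected. The mutant may run slightly faster because it lacks autophosphorylation. That pattern would support the conclusion that kinase activity is not required for the association under your conditions.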